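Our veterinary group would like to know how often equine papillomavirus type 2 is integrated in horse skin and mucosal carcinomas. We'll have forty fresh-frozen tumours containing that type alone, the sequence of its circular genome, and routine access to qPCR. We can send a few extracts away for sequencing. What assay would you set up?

You are after a total made up of variants that you haven't yet seen. A detector tuned to one familiar variant makes the others look absent. In mixed rat brain cultures, for example, the lectin IB4 displays rounded microglia well but can lose branched ones in the background, so the census comes out short.

Borrowing the conventional short E2 assay from human work would invite that mistake. Breaks within its target would be your rounded cells, and breaks elsewhere would go uncounted, making integration seem rarer. That happens with cervical HPV. Where the horse virus tends to break is something you'll have to establish.

Since copy ratios expose only disruptions that interrupt an amplicon, I'd cover everything from E1 to the end of L1 with about five similar-sized products of 1–2 kb, leaving minimal gaps. Verify each one's efficiency, divide its copy number by E6/E7, and flag a tumour when any ratio drops. Set the threshold from repeated measurements of intact viral DNA handled like your samples, as the human cutoffs may not transfer. Finally, sequence some flagged and unflagged tumours, checking that E6/E7 is retained and that depleted tiles correspond to host junctions.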